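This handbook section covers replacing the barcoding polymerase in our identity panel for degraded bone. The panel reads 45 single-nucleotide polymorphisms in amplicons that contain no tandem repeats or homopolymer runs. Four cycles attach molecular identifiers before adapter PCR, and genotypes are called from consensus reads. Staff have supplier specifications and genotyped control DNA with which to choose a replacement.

Select a high-fidelity proofreading enzyme and verify it routinely.

1. Shortlist by stated fidelity, because it predicts substitutions, the errors that matter here. Repeat panels also need a stutter comparison, since similar enzymes can differ about twofold in slippage products. These amplicons lack repeats, so that comparison is unnecessary.
2. Run control DNA with the adapter PCR unchanged, so that any difference traces to the replacement.
3. Check on-target yield, because enzyme and primers are scarce during barcoding.
4. Accept the enzyme if consensus genotypes and substitution background meet the existing criteria.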